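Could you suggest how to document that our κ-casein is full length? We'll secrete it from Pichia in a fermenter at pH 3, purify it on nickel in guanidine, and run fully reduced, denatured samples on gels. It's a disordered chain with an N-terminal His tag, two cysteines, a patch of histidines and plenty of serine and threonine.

Disulfide-linked oligomers would be many people's first concern, but full reduction deals with those. I'd think more about whether your readout is unique to the form you want, since anything sharing it will inflate your estimate of purity. Drug chemists can mistake a new crystal form for amorphous material because one Raman band coincides.

For you, the ambiguous signal would be a slow band. Whole glycosylated casein could produce it, but so could a protease product bearing O-linked mannose, and you might certify a batch missing a large part of the chain.

Those sugars can more than hide the lost length. Resin binding won't vouch for the tag either, as tagless casein can survive this purification, probably thanks to the histidine patch. Build your record around the termini. Get Edman starts for all the major bands, probe duplicate blots for tag and casein, and make a C-terminally tagged construct to see which bands reach the end.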